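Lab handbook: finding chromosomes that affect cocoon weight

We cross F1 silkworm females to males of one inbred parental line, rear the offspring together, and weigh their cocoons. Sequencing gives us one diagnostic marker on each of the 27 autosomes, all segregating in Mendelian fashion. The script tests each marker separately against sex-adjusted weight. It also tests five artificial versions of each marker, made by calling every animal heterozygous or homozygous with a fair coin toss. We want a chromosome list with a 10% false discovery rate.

1. Confirm that the panel has one marker per chromosome. The artificial markers are knockoffs, and approximate knockoffs, including those from hidden Markov models, can admit too many false discoveries when linked variants are scored by marginal p-values. The likely reason is that real variants borrow signal from causal neighbors more strongly than their knockoffs do. Our markers assort independently, and coin tosses reproduce their distribution exactly, so use the script as it stands.

2. Compute T = −log10(p) with the same test for all six versions. A null marker then has the same chance of winning as each of its knockoffs.

3. Subtract the median of the other five scores from the largest. This margin measures how decisive the win was.

4. Count real winners R and knockoff winners K with margins of at least t. Select real winners at the smallest t for which (1 + K)/(5 × max(1, R)) ≤ 0.10. The five accounts for knockoffs having five chances to win.

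5. Report the list at the stated 10% rate. A regression-based generator would add nothing, because there is no linkage between these markers to preserve.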